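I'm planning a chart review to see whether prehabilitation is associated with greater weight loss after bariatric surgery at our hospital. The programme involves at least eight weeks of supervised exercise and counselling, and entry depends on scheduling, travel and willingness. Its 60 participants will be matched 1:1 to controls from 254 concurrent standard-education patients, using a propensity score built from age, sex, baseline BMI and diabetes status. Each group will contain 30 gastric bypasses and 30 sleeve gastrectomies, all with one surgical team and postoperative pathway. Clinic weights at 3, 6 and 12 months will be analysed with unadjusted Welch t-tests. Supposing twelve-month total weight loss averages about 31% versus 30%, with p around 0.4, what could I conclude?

A one-point difference with p around 0.4 implies a standard error of roughly 1.2 points, so the 95% confidence interval would run from about 1.4 points less weight loss to 3.4 points more with prehabilitation.

Could imperfect matching be hiding a benefit from an unadjusted test? With about four candidates per participant and only four variables, you should get close matches, which your baseline table will show. Procedure mix, surgical team and aftercare are already the same. A leftover year or two of age, or one BMI unit, would shift percentage weight loss by only a few tenths of a point, too little to change the reading. Participants do select themselves, which is why you are right to speak of association, but greater motivation would more likely flatter the programme than conceal its effect.

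You could conclude that prehabilitation was not associated with detectably greater twelve-month weight loss at your hospital. Both groups lost about 30%, and an advantage beyond roughly three to four percentage points is unlikely, although a smaller one remains possible.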